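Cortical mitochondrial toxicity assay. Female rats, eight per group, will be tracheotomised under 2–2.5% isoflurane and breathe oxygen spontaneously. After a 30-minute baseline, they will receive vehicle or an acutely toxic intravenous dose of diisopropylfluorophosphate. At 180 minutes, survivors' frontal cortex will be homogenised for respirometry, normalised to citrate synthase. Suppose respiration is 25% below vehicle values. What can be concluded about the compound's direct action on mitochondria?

Normalising to citrate synthase makes a simple loss of mitochondrial content an unlikely explanation. Provided the difference exceeds the variation between animals, it indicates lower respiratory capacity per unit of mitochondrial marker. It does not identify the cause.

The main question is whether the poisoned rats were adequately ventilated. There is no ventilator here to maintain their breathing. Diisopropylfluorophosphate inhibits acetylcholinesterase, which depresses central respiratory drive, weakens respiratory muscles and causes bronchoconstriction and secretions. Isoflurane at 2–2.5% further depresses breathing and blood pressure. The tracheotomy bypasses only the upper airway, and inspired oxygen can preserve saturation while carbon dioxide accumulates. At a dose toxic enough that some animals may die, substantial hypoventilation is likely, and vehicle animals share only the anaesthetic component.

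Carbon dioxide retention alone might leave little trace once tissue is in buffered assay medium. However, up to three hours of severe acidosis, with episodes of hypoxaemia or poor perfusion, can cause mitochondrial injury that survives homogenisation. Seizure activity could add to it, although isoflurane would tend to suppress this. These effects push respiration downwards and could plausibly account for the whole 25%. Sampling only survivors also omits the worst affected animals.

To separate the explanations, mechanically ventilate both groups to matched arterial blood gases, maintain blood pressure and temperature, and record the EEG. In parallel, expose cortical mitochondria or homogenate from untreated rats to concentrations relevant to those reached in the brain. Inhibition in that preparation would support a direct action, whereas disappearance of the deficit with physiological support would favour secondary injury.

The present result would show that cortical mitochondrial respiration is reduced in survivors of acute poisoning under these conditions. It would not establish that the compound acts directly on mitochondria.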